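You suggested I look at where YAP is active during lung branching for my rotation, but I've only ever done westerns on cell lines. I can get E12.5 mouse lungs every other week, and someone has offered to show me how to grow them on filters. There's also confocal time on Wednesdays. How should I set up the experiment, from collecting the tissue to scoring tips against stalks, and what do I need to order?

Start with whole-mount YAP immunofluorescence. Dissect in cold PBS, fix half the litter immediately, and grow the rest for 24 to 48 hours on filters floating on DMEM/F12 at 37°C in 5% CO2.

Fix in 4% PFA for 45 minutes, block in 5% donkey serum with 0.5% Triton, and incubate at 4°C with YAP and E-cadherin antibodies (try 1:200) for two nights, then secondaries and DAPI overnight. Wash thoroughly and mount with spacers by Tuesday.

Take 40x stacks and measure nuclear to cytoplasmic YAP in single planes, about 20 cells per region, averaging per lung across three litters. Confirm differences later with Ccn2 in situs, since localisation only suggests activity.

Order those reagents (rabbit anti-YAP, rat anti-E-cadherin, donkey secondaries), Nuclepore filters, penicillin/streptomycin, fine forceps and mountant. If staining penetrates poorly, use cryosections.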